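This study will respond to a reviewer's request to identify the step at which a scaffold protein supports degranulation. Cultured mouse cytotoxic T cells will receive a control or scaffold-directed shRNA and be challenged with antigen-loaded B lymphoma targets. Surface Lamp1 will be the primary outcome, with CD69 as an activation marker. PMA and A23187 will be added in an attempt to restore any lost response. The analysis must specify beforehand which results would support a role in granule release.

Surface Lamp1 accumulates as granules fuse with the plasma membrane, and its level reflects target contact as well as secretory capacity. In these cells, PMA and A23187 induce strong CD69 but modest Lamp1 at 90 minutes. Antigen-loaded, ICAM-bearing targets add much more, and LFA-1 blockade removes essentially all of that addition. Failed rescue with preserved CD69 will therefore not be sufficient evidence of a granule defect. Because laboratories obtain differing results, we will establish the drug response in our own cultures.

1. We will stain targets for ICAM-1. Resistance to LFA-1 blockade will not exclude integrin involvement, as degranulation against ICAM-1-negative mouse melanoma cells resists blockade yet needs talin.
2. Both shRNA groups will receive no stimulus, drugs, targets, or drugs plus targets, each with LFA-1-blocking or isotype antibody.
3. T cells will be pre-incubated for 5 minutes at 37 °C with drugs and antibody at double strength. Adding targets or medium will give 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody. After 90 minutes at 37 °C with labelled anti-Lamp1, we will stain CD69.
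4. The deciding comparison will be Lamp1 with drugs alone versus drugs plus targets in control cells given isotype antibody. If drugs alone are near maximal, an unrescued defect will be attributed to the granule pathway.
5. If targets add much more, we will measure conjugates, with LFA-1 blockade as a reference. Differently labelled T cells and targets will be mixed 1:1, spun at 100 × g, incubated for 90 minutes at 37 °C and resuspended in 2% paraformaldehyde. The conjugate fraction is double-positive events divided by all T cell events.

A lower fraction will be reported as a contact defect, without excluding an additional granule defect. With an unchanged fraction, we will leave the step unassigned and examine local TCR signalling, integrin pulling, granule delivery and fusion.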